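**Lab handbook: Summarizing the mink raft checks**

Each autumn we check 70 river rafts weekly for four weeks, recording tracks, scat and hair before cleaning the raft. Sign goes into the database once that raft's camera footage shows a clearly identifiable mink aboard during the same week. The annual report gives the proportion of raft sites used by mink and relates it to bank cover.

1. Note the footage requirement. Signs need separate true and false detection probabilities, with observations graded by certainty, when stale or misplaced evidence can make empty sites look occupied. Our cameras confirm species, place and week for every entry, so that cannot happen here.
2. Combine tracks, scat and hair into one weekly 0 or 1, because any entry establishes use.
3. Fit a standard occupancy model with bank cover as a predictor, because mink can still be missed. Report estimated use with its interval.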